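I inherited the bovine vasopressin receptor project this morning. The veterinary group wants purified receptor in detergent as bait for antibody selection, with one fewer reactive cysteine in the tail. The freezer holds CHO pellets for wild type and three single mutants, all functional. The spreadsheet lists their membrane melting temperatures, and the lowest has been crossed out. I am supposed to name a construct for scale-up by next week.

My bait has to survive in micelles, and nothing in that spreadsheet measures this. If one of these cysteines holds palmitate, its mutant could top the membrane table and then collapse once extracted. The crossed-out one could be nearly as good as wild type, so I am putting it back. I know of little evidence on how often the order flips, but four small purifications are cheap.

I will use the selection detergent throughout and keep ligand and cholesteryl hemisuccinate constant. I will try 41 °C, shifting it until wild type fades measurably, and collect time points on ice. My score is G protein activation at each time divided by the starting value, both minus background. That score decides the construct.

I am tempted to call the low melter the palmitoylation mutant, but a side-chain change alone could explain it. I will request tandem mass spectrometry for cysteine plus 238.23 Da, telling the facility to omit reduction and alkylation so the thioester survives. A blank result will be inconclusive.

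Finally, I will confirm that the winner lasts through a mock selection.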